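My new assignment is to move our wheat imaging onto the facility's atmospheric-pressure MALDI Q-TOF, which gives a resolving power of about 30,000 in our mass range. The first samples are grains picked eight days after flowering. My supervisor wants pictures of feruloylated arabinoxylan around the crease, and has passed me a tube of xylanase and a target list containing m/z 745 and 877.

Grain this young is heavily acetylated. With just xylanase, the M+2 isotopes of acetylated fragments at 743 and 875 would swamp my faint targets. Resolving them takes about 70,000, so this instrument still merges them.

I'll put acetylxylan esterase into the xylanase spray, after verifying on a standard that it leaves ferulate attached. Alkali would cleave both esters. I'll keep raising the dose until the 42 Da ladders, including 743 and 875, disappear. What then remains at 745 and 877 is the signal I should image.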